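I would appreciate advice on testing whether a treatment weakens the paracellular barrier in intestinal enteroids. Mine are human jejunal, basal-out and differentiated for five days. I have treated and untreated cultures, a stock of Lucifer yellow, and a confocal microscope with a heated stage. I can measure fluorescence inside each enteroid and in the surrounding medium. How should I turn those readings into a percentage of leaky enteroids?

Luminal fluorescence arises from two routes. Dye diffuses between cells in either direction, and it can also be pumped inward across the apical membrane, probably by BCRP. With sealed junctions, the pumped dye builds up, so healthy lumens glow and opening the junctions dims them. Counting bright enteroids as leaky could reverse your conclusion.

Not every lab sees this, and the evidence is narrow, so run a loading time course on untreated cultures. If they stay dark and fill only after EDTA, exclusion scoring may serve. If they accumulate dye, proceed as follows.

1. Incubate both groups in 100 µM dye at 37°C for roughly 30 minutes.
2. Image about 40 enteroids each across 90 minutes in medium containing calcium. Tally small, thin-walled, immature ones separately.
3. Divide luminal by neighboring bath intensity to get R, and express retention as R(t)/R(0) from the end of loading.
4. Chelate the divalent cations with excess EDTA, and confirm a sharp fall after 30 minutes.
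5. Choose a cutoff separating untreated and EDTA-treated values.

Report the percentage of loaded enteroids below that cutoff, listing never-loaded ones as indeterminate.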